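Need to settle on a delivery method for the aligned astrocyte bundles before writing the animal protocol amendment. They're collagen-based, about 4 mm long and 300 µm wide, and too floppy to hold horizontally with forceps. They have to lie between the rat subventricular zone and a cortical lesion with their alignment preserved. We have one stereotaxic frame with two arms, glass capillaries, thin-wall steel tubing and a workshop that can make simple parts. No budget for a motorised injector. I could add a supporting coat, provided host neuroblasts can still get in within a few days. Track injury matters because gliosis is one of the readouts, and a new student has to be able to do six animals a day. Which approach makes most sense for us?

I'd preload each bundle into thin-wall steel tubing with a breakaway sheath and withdraw over a stationary plunger. The plunger prevents buckling during release, while the sheath stops brain entering the bore and compacting the bundle during descent.

- Choose a bore of about 350 to 400 µm, with the thinnest wall available and a smoothed tip. Rinse with 1% sterile albumin to reduce sticking.
- Heat-seal one end of close-fitting polyurethane tubing, long enough to grip above the skull. Trim the seal to 0.5 mm and slit it lengthwise three times so it vents and tears.
- Draw the bundle in lengthwise under medium with a syringe, avoiding bubbles, then bring a close-fitting blunt wire up behind it. Slide on the sterile sheath.
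- Have the workshop make a coaxial holder that locks wire and cannula together for insertion. Lower at about 1 mm per minute.
- At depth, pull the sheath up with forceps to tear it open. Clamp the wire to the second arm, unlock it, and raise cannula and sheath 5 mm over five minutes. Wait two minutes, then remove everything slowly.

Skip the coat initially, since it widens the track and may delay neuroblast entry. If bundles crumble or crumple during loading, try a thin coat of chilled 5 to 10% gelatin, which melts at body temperature. Glass lets the student check the loading, but may snap when the sheath is pulled.

Have the student rehearse in 0.6% agarose until five consecutive bundles lie straight. The sheath widens the track by about 150 µm and is unproven for bare collagen, so pilot with and without it, checking same-day alignment and later gliosis. Include that pilot, both tube materials, the optional coat and a matching cannula-only gliosis control in the amendment.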